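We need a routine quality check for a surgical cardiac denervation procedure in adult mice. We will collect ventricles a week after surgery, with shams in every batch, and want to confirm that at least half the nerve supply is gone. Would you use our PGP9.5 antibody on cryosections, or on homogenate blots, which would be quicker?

You would be judging a scarce population's removal by one identifying protein. If abundant neighbors share that protein, their signal gets mistaken for survivors. Immunologists meet this when a genetic label used to count rare innate lymphoid cells also marks plentiful T cells, inflating the count severalfold.

Your abundant neighbors are cardiomyocytes, which remain after surgery. Losing half the nerves would by itself take no more than about 15% off the band, and you could reject successful operations.

Use cryosections. PGP9.5 (UCHL1) comes mostly from muscle even in healthy mouse hearts, so a blot cannot track innervation. Co-stain with troponin T and tyrosine hydroxylase, and measure fiber area outside myocytes per myocardial area in matched regions. Divide each heart's average by the sham mean, and look for 0.5 or less, supported by loss of tyrosine hydroxylase fibers.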